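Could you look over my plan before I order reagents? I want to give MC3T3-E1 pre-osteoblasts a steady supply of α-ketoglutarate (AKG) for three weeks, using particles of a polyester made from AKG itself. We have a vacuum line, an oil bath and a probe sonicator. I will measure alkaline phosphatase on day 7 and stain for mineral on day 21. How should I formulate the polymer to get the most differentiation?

Most people would start with 1,10-decanediol for slow release. However, these cells engulf the particles, and every AKG released brings one diol. Decanediol particles can suppress differentiation and amplify macrophage inflammation, so choose for tolerability and use 1,8-octanediol.

Stir it with equimolar AKG at 120 °C under vacuum for 36 hours. Sonicate your emulsion, since smaller particles work better. Require both readouts to exceed untreated, diol-only and size-matched PLGA controls. The evidence covers only two diols, so check the free diol and finished particles in your cells.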